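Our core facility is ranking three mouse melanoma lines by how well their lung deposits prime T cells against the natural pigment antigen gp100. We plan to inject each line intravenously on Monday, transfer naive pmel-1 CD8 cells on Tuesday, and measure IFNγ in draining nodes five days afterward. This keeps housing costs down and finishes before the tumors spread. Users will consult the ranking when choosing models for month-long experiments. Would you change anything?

Base the ranking on transfers made about a week after seeding. A Tuesday transfer probably ranks how strongly each dying inoculum stimulates antigen-presenting cells. Established melanoma deposits can behave quite differently, supplying ample antigen while producing few IFNγ-competent cells. Neither slow growth nor a clean node protects against this.

For each line, run next-day, one-week and two-week transfers alongside uninjected recipients, using the first as a positive control. Collect one set of nodes at 24 hours for CD69. Collect another at five days for dye dilution and IFNγ after five hours with peptide. Check for nodal tumor by qPCR at transfer and harvest, and include a noninvading line if you can.

Give users separate scores for recognition and function. Raised CD69 and division with little IFNγ suggest incomplete differentiation. Reserve the label “ignored” for lines that also leave CD69 at baseline.

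This expectation rests on limited work with a strong foreign antigen, and other groups and antigens have given mixed results. Pilot one line to see whether it holds for gp100.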